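When I pin down part of a model wrongly, the parts left loose take up the error. I have just read two examples.

In MRI of brain blood flow, the usual analysis assigns no signal to cerebrospinal fluid. Magnetically labelled water reaches that fluid anyway, and the regression books it to adjacent grey matter, whose perfusion comes out too high.

In polymer levelling, a step in a molten film smooths out partly by sliding over its coating. An analysis without sliding has to lower the viscosity to keep pace, and it still reproduces the profile nicely.

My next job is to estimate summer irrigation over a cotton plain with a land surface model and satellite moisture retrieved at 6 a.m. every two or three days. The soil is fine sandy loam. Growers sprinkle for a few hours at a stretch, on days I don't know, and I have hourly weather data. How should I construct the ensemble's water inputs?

I would be pinning down timing and leaving volume loose. A constant rate omits any wetness due to pulsing, much as those analyses omit fluid signal or sliding, so volume would rise like the grey matter's perfusion. The polymer remedy is an independent calibration, but I have no schedule record to supply one, so I must bracket the possibilities.

Pulses can leave modelled soil wetter overall for equal water, and 0.01 cm³/cm³ can move the retrieval by at least 20%. Ignoring morning watering could add 50% with correlation still excellent. Since published experience is mixed, I'll check seasonal bias on matched and mismatched synthetic runs. Then I'll retrieve under daily morning, daily evening and twice-weekly schedules, with about 100 amounts per window, and report the spread.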